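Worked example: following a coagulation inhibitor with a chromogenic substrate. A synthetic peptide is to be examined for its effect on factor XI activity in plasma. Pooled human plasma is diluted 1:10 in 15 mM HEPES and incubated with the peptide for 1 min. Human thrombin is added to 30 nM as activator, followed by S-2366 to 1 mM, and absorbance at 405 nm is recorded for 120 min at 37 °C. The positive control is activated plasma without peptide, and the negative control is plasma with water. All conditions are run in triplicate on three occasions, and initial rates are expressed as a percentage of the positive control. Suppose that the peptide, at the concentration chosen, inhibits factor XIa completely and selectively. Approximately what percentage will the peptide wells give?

S-2366 is not specific for factor XIa. Thrombin also cleaves it efficiently, and here the thrombin is still active when the substrate is added.

The amounts decide how much this matters. Plasma contains roughly 30 nM factor XI, so tenfold dilution leaves about 3 nM, against 30 nM thrombin. Thrombin activates factor XI slowly without a polyanionic cofactor, so only a small fraction of that will be active during the initial rate measurement. The diluted antithrombin, without heparin, needs minutes to remove thrombin and will not eliminate its early contribution. Nearly all the initial colour therefore comes from the activator, which a selective factor XIa inhibitor leaves untouched. The water control lacks thrombin and cannot correct for this.

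The peptide wells will give close to 100% of the positive control, probably indistinguishable from it, despite complete inhibition. To see the effect, activate through the contact pathway or use purified factor XIa. If thrombin is retained, quench it with hirudin before adding substrate, and use factor XI-deficient plasma to establish the background.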